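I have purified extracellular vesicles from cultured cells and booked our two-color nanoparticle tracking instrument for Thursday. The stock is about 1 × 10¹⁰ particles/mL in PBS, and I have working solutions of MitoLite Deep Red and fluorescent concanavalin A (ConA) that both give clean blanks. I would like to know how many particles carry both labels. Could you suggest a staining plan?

Give MitoLite a head start. Although the dyes have different targets, adding them together can almost erase MitoLite detection, and your double positives with it. Incubate 10 µL of vesicles with 1 µL of MitoLite in the dark at room temperature. Try one hour, as the best interval is unknown. Then add 1 µL of ConA without washing and continue to two hours in total. In each channel, compare fluorescent counts per scatter count with a matched single stain. If the loss exceeds replicate variation, lengthen the head start or reduce ConA.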